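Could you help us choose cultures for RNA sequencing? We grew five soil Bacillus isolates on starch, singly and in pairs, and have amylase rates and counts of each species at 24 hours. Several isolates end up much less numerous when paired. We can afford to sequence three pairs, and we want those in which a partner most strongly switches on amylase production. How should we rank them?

The customary ranking compares activity with monoculture output per cell times coculture counts, but amylase can plateau with density, so a declining strain can look induced when its output is simply unchanged.

Grow each isolate alone across its solo and paired densities, holding starch and harvest time constant. Fit activity against density n as un/(K + n), with plateau u and half-saturation density K, and check whether proportionality fits as well. Sum the curves at the paired counts, keeping the plain monoculture sum as a benchmark. Sequence the pairs that most exceed the curves' prediction, beyond its uncertainty, treating them as candidates for induction.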